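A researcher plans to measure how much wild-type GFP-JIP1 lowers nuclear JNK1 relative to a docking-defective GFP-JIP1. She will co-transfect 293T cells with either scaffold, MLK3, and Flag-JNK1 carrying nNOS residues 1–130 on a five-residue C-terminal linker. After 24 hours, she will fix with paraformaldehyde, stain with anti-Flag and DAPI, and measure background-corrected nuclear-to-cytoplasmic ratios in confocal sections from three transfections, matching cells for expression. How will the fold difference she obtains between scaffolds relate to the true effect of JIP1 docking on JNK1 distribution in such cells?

Wild-type JIP1 is predominantly cytoplasmic and binds JNK1, so it should retain the kinase outside the nucleus and lower its nuclear-to-cytoplasmic ratio. The docking-defective scaffold should retain much less. Anti-Flag staining follows the transfected kinase, confocal sectioning separates the compartments, and background correction and expression matching remove the main sources of distortion in the ratio.

The nNOS segment might itself influence where JNK1 sits. It adds roughly 14 kDa to a kinase of about 46 kDa, which could slow passive movement through nuclear pores. However, slower movement in both directions chiefly changes how quickly the distribution settles, and 24 hours allows ample time. The same fusion is also present with both scaffolds, so a proportional shift in its baseline distribution cancels in the fold difference. To distort the comparison substantially, the tag would have to interfere with docking, bind one scaffold preferentially, or hold JNK1 so firmly in the cytoplasm that little nuclear signal remained to lose. None is likely here. The tag is attached by a linker to the C-terminus, leaving the docking groove available, neither scaffold carries a partner PDZ domain, and this segment has no strong targeting signal.

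Her measured fold difference should therefore be a good estimate, within experimental error, of the true effect of JIP1 docking in these cells, with a lower nuclear-to-cytoplasmic ratio for the wild-type scaffold.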